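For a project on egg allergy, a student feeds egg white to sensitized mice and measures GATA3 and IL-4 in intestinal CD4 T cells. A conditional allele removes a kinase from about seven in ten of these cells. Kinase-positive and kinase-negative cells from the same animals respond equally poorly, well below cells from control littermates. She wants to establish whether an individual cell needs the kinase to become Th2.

**Does equal failure show that the kinase is dispensable within the cell?**

No. Th2 cells depend on each other's IL-4, so a defective majority can leave intact cells unstimulated.

**Which experiment decides?**

Reconstitute irradiated hosts with equal amounts of distinguishable wild-type and mutant marrow to replenish IL-4 producers. After at least eight weeks, sensitize, challenge and compare the donors within each mouse.

**How should she read it?**

Mutants failing beside strong wild-type responders indicate an intrinsic requirement. Recovery of both suggests an environmental defect. If both fail, she should lower the mutant share.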